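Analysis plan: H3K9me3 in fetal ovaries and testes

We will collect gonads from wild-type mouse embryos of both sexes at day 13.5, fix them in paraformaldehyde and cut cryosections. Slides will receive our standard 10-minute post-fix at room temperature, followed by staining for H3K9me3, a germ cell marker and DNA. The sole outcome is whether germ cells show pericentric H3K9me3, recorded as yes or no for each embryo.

The standard preparation will be used unchanged. We considered the false loss that affects germ cells at day 11.5, when routinely fixed sections show little or no pericentric H3K9me3 or H4K20me3 although both marks persist at reduced levels. Work at that age calls for a 30-minute post-fix at 37 °C alongside the short one, with confirmation in nuclear spreads.

Our embryos are two days older, and by then routine fixation shows H3K9me3 again. It still misses H4K20me3 in some germ cells and largely misses pericentric HP1β, but neither is an outcome here.

Analysis will proceed in three steps. First, we will confirm that the somatic nuclei on each slide have stained. Second, we will select germ cells by their marker and locate their DAPI-dense regions. Third, we will record whether H3K9me3 is concentrated in those regions, and tabulate the answers by embryo and sex.

Pericentric signal will be reported as presence of the mark. This question requires no additional fixation series or spreads, so we will score the routine cryosections directly.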